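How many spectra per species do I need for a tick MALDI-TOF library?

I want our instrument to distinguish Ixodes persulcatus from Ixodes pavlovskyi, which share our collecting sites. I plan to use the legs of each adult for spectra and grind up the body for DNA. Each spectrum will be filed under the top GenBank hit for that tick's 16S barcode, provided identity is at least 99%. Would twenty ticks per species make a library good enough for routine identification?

Secure the names before settling the number, since a misnamed spectrum passes its error to later ticks that match it. Your cutoff cannot guarantee them. The 16S barcode of I. acuminatus is 100% identical to part of JN248424.2, a complete mitogenome labelled I. ricinus. Your pair may have no such trouble, but check.

Search GenBank for 16S from both species and other local candidates, synonyms included, because BLAST cannot suggest an absent species. Align your reads, their top hits and several independently identified records per species, trim to your amplicon, and build a maximum-likelihood tree with bootstrapping. Accept a name when both read and hit sit among that species' other members and the alternatives are represented. Sequencing two to five morphologically identified ticks can supply a missing species.

Also, extract without destroying the body, so you can try to resolve doubtful ticks by morphology plus COI. Start with your twenty per species, but hold each spectrum outside the library, provisionally named, until its tick passes the tree check or gains that further support.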